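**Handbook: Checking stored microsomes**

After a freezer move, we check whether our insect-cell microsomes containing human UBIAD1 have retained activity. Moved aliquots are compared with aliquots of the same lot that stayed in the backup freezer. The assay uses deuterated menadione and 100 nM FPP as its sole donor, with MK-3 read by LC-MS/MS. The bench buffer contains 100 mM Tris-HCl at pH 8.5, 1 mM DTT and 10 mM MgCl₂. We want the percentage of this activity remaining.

1. **Use the bench buffer as written.** Added magnesium becomes a problem when these microsomes make MK-4 from GGPP, a reaction that runs best unsupplemented, or when donors are ranked against each other. This check uses only FPP, whose reaction, like that of GPP, is stimulated up to 30 mM.
2. **Run both sets together.** Use 5 µg protein and 100 nM of each substrate in 1 mL for three hours at 37 °C, so that storage is the only difference.
3. **Carry along a tube without DTT.** It should give almost no product and establishes the background.
4. **Add ethanol and internal standard, then extract with hexane for analysis.** This ends the reaction and accounts for extraction losses.
5. **Report 100 × (moved rate / backup rate).** No magnesium correction is needed, because donor, lot and buffer match.
6. **Record the conditions with the result.** Responses are not uniform across laboratories, so confirm pH and magnesium when adopting a different preparation. A switch to GGPP would need its own titration starting from zero.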